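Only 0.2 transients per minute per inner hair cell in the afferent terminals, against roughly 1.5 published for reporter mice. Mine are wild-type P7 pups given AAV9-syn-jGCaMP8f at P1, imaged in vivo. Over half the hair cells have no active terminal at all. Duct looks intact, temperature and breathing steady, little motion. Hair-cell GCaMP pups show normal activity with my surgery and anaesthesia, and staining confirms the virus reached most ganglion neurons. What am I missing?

My best bet is that you're missing events. Six days of synapsin-driven expression may leave little sensor in the terminals, so small transients are lost in noise. Antibody staining can look convincing at levels too low for imaging.

For baseline rates, I'd switch to Snap25-GCaMP6s mice, or Cre-dependent GCaMP6f with NeuroD1-Cre. Keep virus for large contrasts between identically injected groups, treating its rates as lower bounds.

Low expression isn't certain, so check native terminal fluorescence, then image a small field at 60 Hz or more with terminal-sized ROIs. If brighter terminals show higher rates, suspect detection. If you need virus, try jGCaMP8s, injecting at P0 and imaging around P9, but validate against age-matched reporter mice.

If you inject into the ear, the injection itself could also reduce activity, even with an intact duct. Inject some hair-cell GCaMP pups identically, and if their activity drops, use a smaller, slower injection.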